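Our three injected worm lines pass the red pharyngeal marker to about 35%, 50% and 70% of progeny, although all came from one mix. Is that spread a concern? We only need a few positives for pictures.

No, that spread is normal. Each line carries its own independently assembled extrachromosomal array, and arrays differ in size and stability even when they come from one mix. All three transmit well enough for pictures.

Start with the 70% line, pick 10 to 20 red L4s the day before imaging adults, and glance at the other two lines to confirm the same pattern. Look at several animals, since arrays are mosaic and any one worm may lack signal in some cells. Maintain the lines by picking red animals.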